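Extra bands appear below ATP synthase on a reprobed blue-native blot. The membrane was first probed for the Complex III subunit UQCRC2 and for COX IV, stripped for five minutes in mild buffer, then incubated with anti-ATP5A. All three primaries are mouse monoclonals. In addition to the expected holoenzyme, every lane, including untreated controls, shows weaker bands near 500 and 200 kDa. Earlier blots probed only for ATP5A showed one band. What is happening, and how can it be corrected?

The extra bands are almost certainly left over from the first probing. They match the Complex III dimer (about 500 kDa) and Complex IV (about 200 kDa), and the anti-mouse secondary detects any primary that survived the brief strip.

1. Strip in 2% SDS, 62.5 mM Tris, pH 6.8, and 100 mM mercaptoethanol for 30 minutes at 50°C in a fume hood, then wash thoroughly and reblock.
2. Apply secondary alone and image at the original exposure. Remaining bands indicate retained antibody.
3. Once the membrane is blank, reprobe for ATP5A. A single band confirms carryover.

Harsh stripping also removes protein, so use a fresh ATP5A-only blot for quantification, or if the bands persist. In future, probe for ATP5A first, or use duplicate lanes or primaries from different species.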